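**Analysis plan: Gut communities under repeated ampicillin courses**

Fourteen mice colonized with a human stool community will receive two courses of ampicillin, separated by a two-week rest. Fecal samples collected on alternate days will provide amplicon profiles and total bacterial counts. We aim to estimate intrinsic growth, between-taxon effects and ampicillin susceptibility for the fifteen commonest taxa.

We will first compute Var(count/overall mean count). If it is near or above 1, growth rates from the log-ratio Lotka-Volterra model will not be interpreted, however well it forecasts, because they may be unrelated to absolute estimates. Conclusions will rest primarily on ampicillin effects and secondarily on interactions, which are fairly robust despite being the only term multiplied by load.

Because this rule has sparse support, and none at much higher variances, we will also correlate relative and absolute ridge coefficients class by class, after subtracting the reference taxon's absolute parameters.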